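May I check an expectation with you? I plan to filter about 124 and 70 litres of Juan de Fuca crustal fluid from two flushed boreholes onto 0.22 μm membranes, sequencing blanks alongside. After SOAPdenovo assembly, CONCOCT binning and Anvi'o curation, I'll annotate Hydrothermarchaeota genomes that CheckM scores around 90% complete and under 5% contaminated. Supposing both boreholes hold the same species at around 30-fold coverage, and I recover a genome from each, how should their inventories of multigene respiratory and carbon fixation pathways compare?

A Hydrothermarchaeota cell leaves warm, anoxic crustal fluid, travels up a sampling line and lands on a membrane, where it may sit for hours. Depending on the equipment, it experiences cooling, oxygen and decompression. Its transcripts may change within minutes, and its oxygen-sensitive enzymes may fail. Its gene content, however, stays the same, and a slow-growing anaerobe has no opportunity to evolve on the filter. Lysis could reduce DNA yield, but 30-fold coverage shows that enough survived. The different filtered volumes likewise have little bearing once coverage is similar.

After extraction, its chromosome becomes fragments mixed with those of its neighbours, so binning could assign it foreign contigs. CheckM would not necessarily notice, because a metabolic contig may carry no marker genes. Yet inventing a whole pathway would require misplacing an entire operon or several separate contigs, with compatible composition and coverage, and having them survive curation. At this depth and quality, an occasional stray gene is plausible, but a false pathway is unlikely, particularly in both genomes. Any surprising operon can be checked for linkage to clearly archaeal flanking genes.

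The fragments may also fail to reach the bin. If each genome independently lacks 10% of its genes, roughly 18% of shared genes will appear in only one. Long pathways will therefore often have gaps, and a compact operon could occasionally disappear with one contig. Most pathways will remain recognisable from their other components. True strain differences are possible, especially among accessory reductases, but central metabolism is usually conserved within a species.

The two inventories should therefore agree closely, showing the same core respiratory and carbon fixation pathways with scattered missing genes or subunits. Before an absence is called a biological difference, that borehole's reads should be mapped against the corresponding region of the other genome.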